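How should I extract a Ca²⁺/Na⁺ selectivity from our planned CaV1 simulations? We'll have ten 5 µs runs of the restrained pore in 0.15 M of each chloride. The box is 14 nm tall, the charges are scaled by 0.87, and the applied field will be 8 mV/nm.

Any ratio of driven events raises the question of whether the drive is strong enough to change the winner's advantage. In this model it is at 200 mV, where a roughly 35-fold calcium preference shrinks to nothing, probably because sodium overcomes the calcium block.

Your effective voltage, though, is 0.87 × 8 × 14, or 97 mV. That lies in the range of about 100 mV or less where selectivity should be measured, so ordinary counting will do.

Sum each ion's complete crossings over all ten runs, and divide calcium by sodium. Expect about 200 of the former and a handful of the latter. Report the ratio with its counting interval and effective voltage.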